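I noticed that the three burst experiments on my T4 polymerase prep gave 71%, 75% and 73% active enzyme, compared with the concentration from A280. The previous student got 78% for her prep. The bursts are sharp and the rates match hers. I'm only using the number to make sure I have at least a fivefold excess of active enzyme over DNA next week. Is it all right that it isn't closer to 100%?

Yes, that's perfectly all right. About 73% active is normal for a purified polymerase, your three measurements agree well, and the sharp bursts and matching rates show that your prep behaves like hers. Bursts rarely reach 100%, because A280 counts inactive protein too, the extinction coefficient is approximate, and not every enzyme-DNA complex is poised to extend.

Use 0.73 as your correction factor. A fivefold active excess needs 6.85 times the DNA concentration by A280, so eightfold gives you a comfortable margin. For 100 nM DNA, that is 800 nM total enzyme, or about 580 nM active. Go ahead with next week's experiment.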